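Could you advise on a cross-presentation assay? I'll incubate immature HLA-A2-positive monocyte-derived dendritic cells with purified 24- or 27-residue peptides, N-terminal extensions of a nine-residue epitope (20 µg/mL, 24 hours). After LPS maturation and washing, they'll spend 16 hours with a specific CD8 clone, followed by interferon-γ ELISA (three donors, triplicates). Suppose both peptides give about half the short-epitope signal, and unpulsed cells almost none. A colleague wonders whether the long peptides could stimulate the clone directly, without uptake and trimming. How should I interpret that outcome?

I first ask what the clone would actually meet. Its receptor needs peptide seated in HLA-A2, whose groove is closed at both ends, and an extra 15 or 18 N-terminal residues should make intact binding very poor. The dendritic cells are also washed before the clone arrives, leaving little free peptide. For intact peptide to give half the short-epitope response, both long forms would have to bind unusually well and still display the right surface. I find that unlikely.

Next I wonder whether ready-made epitope could reach the surface another way, since unpulsed cells would not control for that. The long peptides are at roughly 7 µM, so even 0.1% conversion or contamination would supply about 7 nM, enough for a sensitive clone. Purification should separate a nine-residue contaminant well from peptides this long. Serum or surface peptidases could generate some during the pulse, but they must remove many residues while sparing the epitope, and they also destroy it. Immature dendritic cells, meanwhile, take up fluid avidly throughout those 24 hours. I would expect uptake to be the main route, although an extracellular contribution remains possible.

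I also would not read half the signal as half the efficiency. At equal mass, the short peptide has nearly three times the molarity, it loads directly and decays on a different schedule, and the interferon response may be saturated.

I would interpret the outcome as both long peptides being processed and cross-presented, with direct stimulation by intact peptide an unlikely explanation. To answer my colleague and establish that uptake is required, I would pulse lightly fixed dendritic cells in the same medium, expecting them to present the short epitope but give little response with the long ones. Clone plus long peptide without dendritic cells is an easy companion control. The ELISA alone would not identify the intracellular pathway.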